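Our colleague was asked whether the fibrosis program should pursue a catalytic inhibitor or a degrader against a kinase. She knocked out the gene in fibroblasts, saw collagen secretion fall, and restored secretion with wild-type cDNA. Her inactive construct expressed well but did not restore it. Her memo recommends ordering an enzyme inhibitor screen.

**Review:** Before ordering, repeat the rescue with at least two inactive substitutions at matched levels, titrating each protein's ATP affinity against wild type. Her construct may have lost partner binding along with catalysis. PKCα illustrates the risk: primed D463N has over 1,000-fold weaker ATP binding and abnormal behavior, whereas equally inactive D463H resembles or outdoes wild type.

Any rescue would favor the degrader. Consistent failure, including by a normally regulated mutant, would support the screen. Evidence across labs is mixed, so she should verify each mutant's regulation in these fibroblasts.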